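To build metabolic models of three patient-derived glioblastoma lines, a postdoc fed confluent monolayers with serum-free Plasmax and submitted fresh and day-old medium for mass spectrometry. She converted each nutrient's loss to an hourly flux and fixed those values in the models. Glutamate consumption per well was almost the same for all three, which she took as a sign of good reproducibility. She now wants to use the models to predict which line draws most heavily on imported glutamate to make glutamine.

Remeasure glutamate during the first hours after feeding before running these models. Such monolayers can use up the available 100 µM or so in around 3 hours. Her matching totals probably mean that every line took everything, making the fluxes lower bounds that could be eightfold or more below the initial rates. This behaviour is not found consistently across labs, so she should check whether her day-old readings lie at the assay's floor.

Using the same density and volume, she should measure glutamate and glutamine at 0, 0.5, 1, 2, 3, 6 and 24 hours, correcting against cell-free wells. Only the initial linear drop belongs in the fit. That drop in µM per hour, times mL of medium, divided by mg of protein, gives nmol per hour per mg. She needs several points comfortably above detection and a slope that survives dropping the last, or else earlier samples.

If depletion is confirmed, each model needs two phases: a brief one at the measured rate, and roughly 21 hours with almost no net glutamate import.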